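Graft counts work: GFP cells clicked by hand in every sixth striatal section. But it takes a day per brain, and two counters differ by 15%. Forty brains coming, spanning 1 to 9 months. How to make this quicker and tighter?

I'd switch to automated counting of human nuclei, checked against a small hand-counted set. GFP fills overlapping processes, which probably explains much of your disagreement, and its expression can change between 1 and 9 months, biasing the time course.

1. Keep every sixth section, with a random start. Stain for HuNu or Ku80 alongside GFP and DAPI. Count human nuclei as your main measure and report the GFP-positive fraction separately.

2. Image the whole graft at 20x on a confocal or spinning disk, with fixed settings and z steps of about 2 µm. Use 40x for crowded cores, and avoid maximum projections, which merge nuclei.

3. Outline grafts by a written rule and segment with Cellpose in 3D. StarDist in QuPath is easier if your sections are thin or the cells sparse. Include a surrounding region, since older cells may have migrated.

4. Have both counters agree on rules, then annotate 20 to 30 fields covering young and old grafts, cores and edges. Tune on half and test on the rest. Aim for error within 5 to 10%, with no trend by age or density.

5. Freeze the settings and run everything blinded, checking overlays for each brain. Mix ages within each staining and imaging batch so that batch effects can't masquerade as growth.

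6. Multiply by six, after excluding nuclei that touch one chosen face of each stack, or applying an Abercrombie correction for 2D counts. Measure nuclear diameter at each age, because larger nuclei get overcounted.

Expect about a week of setup, then perhaps an hour of hands-on analysis per brain. Pilot one youngest and one oldest brain before staining the rest, and check that the antibody reaches the middle of the section.

If the cores are too dense to segment, use the optical fractionator instead. Sampling 200 to 300 cells per graft usually gives a coefficient of error around 0.1 or better and takes a couple of hours.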